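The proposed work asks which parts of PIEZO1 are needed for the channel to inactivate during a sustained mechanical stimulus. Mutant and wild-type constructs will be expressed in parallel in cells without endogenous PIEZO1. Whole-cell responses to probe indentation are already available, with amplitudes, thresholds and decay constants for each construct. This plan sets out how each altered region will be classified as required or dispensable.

Pressure clamp will be the primary assay for all constructs, regardless of their indentation results. A fixed probe delivers a waning force as the cell relaxes, so decay probably includes deactivation. A severely impaired mutant can therefore retain a wild-type time constant, however many cells are sampled.

1. Cell-attached patches will be held at −60 mV, with a high-potassium bath to zero the resting potential.
2. Suction will be applied for 500 ms in 5 mmHg increments to about −80 mmHg. One second at +5 mmHg will precede each step, and we will allow for recovery taking ten seconds.
3. Normalised peaks will be fitted with I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 gives half activation and k sets the slope. This identifies sensitivity shifts.
4. The main outcome will be peak divided by end-of-step current, averaged over three near-saturating pressures, usually −50 to −60 mmHg. It will be compared statistically with matched wild type. Rough guides are 5 for normal channels and 2 for impaired ones.
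5. Because patches adapt, availability will also be measured. We will deliver −60 mmHg, allow recovery, and repeat that pulse immediately after 500 ms at −20 mmHg. The second peak will be divided by the first. Inactivated channels resist reopening, so values nearer 1 than wild type indicate impairment.
6. Trains of six 250 ms pulses at −60 mmHg will use gaps ranging from 50 to 1000 ms across trains. Undiminished peaks will indicate little inactivation or very fast recovery.

A region will be called dispensable only if pressure-evoked decay and availability both match wild type. Conclusions will name the stimulus, since indentation and stretch may use different gating pathways. The discrepancy between assays varies among laboratories, so we will check it locally by running an established inactivation mutant through both.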